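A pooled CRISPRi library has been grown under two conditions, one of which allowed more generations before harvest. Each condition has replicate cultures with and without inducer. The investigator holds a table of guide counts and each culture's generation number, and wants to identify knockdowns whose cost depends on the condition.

Align the strains' estimated doublings across all induced samples before testing, unless log2 fold changes already scale in proportion to generations. The reason follows from how counts arise.

A lineage expands 2^n-fold while its pool expands 2^m-fold, making its log2 fold change n − m. With induced abundance x and mean uninduced abundance b, both in counts per million, adequately covered guides therefore give n = m + log2((x + 0.5)/b).

Dividing n − m by m removes duration only if n/m stays constant. Delayed repression or escaper outgrowth breaks that constancy, and identical knockdowns then score differently in every replicate. Across the library, long-screen values trace a curve against short-screen values. Specific effects are departures from it.

Cyclic LOESS subtracts such curves between sample pairs, so limma's normalizeBetweenArrays(N, method="cyclicloess") supplies corrected doublings, n*. DESeq2 needs counts, so calculate b × 2^(n* − m), match the original totals and round, leaving uninduced samples alone. Fit ~ condition * exposure, using induced generations if replotted fold changes follow the generation ratio, or an induction indicator if their slope is about one.

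This unbenchmarked approach assumes most guides at each depletion level behave alike across conditions. Verify important mutants separately.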